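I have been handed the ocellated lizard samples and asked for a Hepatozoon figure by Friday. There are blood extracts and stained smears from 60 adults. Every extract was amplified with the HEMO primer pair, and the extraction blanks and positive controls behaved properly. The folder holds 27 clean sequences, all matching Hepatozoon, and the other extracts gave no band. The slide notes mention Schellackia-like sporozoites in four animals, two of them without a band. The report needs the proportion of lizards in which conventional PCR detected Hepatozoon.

Each of these traces comes from whichever template the primers copied best, so I should start with what could have competed in the tube. With HepF300/HepR900, eimeriorinids such as Schellackia can outcompete Hepatozoon, and a lizard carrying both can give a spotless Schellackia read. Such an animal remains undetermined for Hepatozoon until a separate test settles it.

These extracts, though, were all run with the HEMO pair. It is hemogregarine-specific, so Schellackia does not take over the reaction. It is the very assay I would have chosen for a retest. The four lizards with sporozoites can be scored like the others, and I can do the ordinary count.

First, I will match each extract to its animal and check that nobody appears twice. The controls are already in order.

Second, I will enter the 27 animals with confirmed sequences as Hepatozoon positive.

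Third, I will enter the remaining 33 as not detected by PCR. That includes the two with sporozoites and no band, since they have already had a suitable molecular test.

Fourth, I will divide positives by animals tested, which gives 27/60, or 45%. No animal is unresolved, so I can report that single estimate with the usual binomial confidence interval.

Fifth, I will put the slide observations in their own column. The HEMO results say nothing for or against Schellackia.

Finally, I will state the tissue and primers beside the figure. Blood was the right material, but conventional PCR can miss light infections, so true prevalence may be higher. The request is for what this PCR detected, and the data in hand answer it. My sentence for Friday will say that Hepatozoon was detected in blood from 27 of 60 lizards by HEMO PCR and confirmed by sequencing.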